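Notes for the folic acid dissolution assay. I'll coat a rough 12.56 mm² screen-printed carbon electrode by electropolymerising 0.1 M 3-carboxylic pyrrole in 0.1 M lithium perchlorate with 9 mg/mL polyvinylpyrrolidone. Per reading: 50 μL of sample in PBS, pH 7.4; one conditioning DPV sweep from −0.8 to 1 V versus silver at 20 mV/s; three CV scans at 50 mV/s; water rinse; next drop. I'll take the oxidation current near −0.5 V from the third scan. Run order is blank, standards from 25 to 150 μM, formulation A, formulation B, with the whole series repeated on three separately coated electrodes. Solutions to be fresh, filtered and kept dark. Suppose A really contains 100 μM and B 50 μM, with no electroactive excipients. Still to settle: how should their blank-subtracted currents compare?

I'd expect A to give twice B's current if the response were linear and each drop met the same surface. But each electrode sees standards rising to 150 μM, then A, then B, with only water between them.

The peak near −0.5 V comes from reoxidising folate reduced at the negative end of the sweep, and material stuck to the electrode can contribute too. Folic acid's aromatic rings favour adsorption on rough carbon and polypyrrole, and each reading allows about five minutes of cycling, including excursions to 1 V that can leave oxidation products. The film's carboxylates should repel folate somewhat, but I wouldn't expect water to strip what has bound.

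How much would matter? A 50 μL drop at 100 μM holds 5 nmol, of which roughly 0.1 nmol lies close enough to react during a peak. A monolayer on this area is roughly 0.01–0.02 nmol, and roughness could multiply that severalfold. Retained material could therefore rival B's own signal. The initial blank predates that deposit, and three electrodes run in the same order would reproduce the bias.

I therefore expect B to give more than half of A's current, with both carrying signal from earlier drops. For illustration, a residue equivalent to 50 μM would turn 2:1 into 1.5:1. The actual size needs measuring, particularly as fouling could also lower sensitivity. I'd use a fresh coated electrode for every standard and sample, allowing reuse only if PBS after the top standard shows no peak and a repeated low standard recovers its original current.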